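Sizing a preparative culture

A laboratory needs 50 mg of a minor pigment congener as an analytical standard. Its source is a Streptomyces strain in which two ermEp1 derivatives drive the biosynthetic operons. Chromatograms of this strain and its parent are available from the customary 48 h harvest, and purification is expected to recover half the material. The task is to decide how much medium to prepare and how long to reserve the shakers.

The natural first move is to divide the required mass by the recovery and the 48 h titer. This can greatly overestimate the volume while underestimating the time. Replacement promoters, even nominally constitutive ones, may delay production by about half a day and keep it going days after the parent has stopped. The congener mixture may also shift as precursor supplies change.

Begin with triplicate pilot cultures of both strains in the production medium. Quantify each congener and dry biomass at 12 h intervals for at least 96 h, with additional samples between 12 and 30 h. Continue until the desired congener levels off or falls. The pilot is necessary because the delay is documented too narrowly to serve as a fixed correction.

Reserve the shakers through that congener's peak, and calculate:

Volume (L) = required mass (mg) / [peak congener titer (mg/L) × fractional recovery].

Here, the volume is 100 mg divided by the peak titer. Neither promoter strength nor total pigment can substitute for this measurement, since the balance between operons can enrich one congener while lowering the total.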